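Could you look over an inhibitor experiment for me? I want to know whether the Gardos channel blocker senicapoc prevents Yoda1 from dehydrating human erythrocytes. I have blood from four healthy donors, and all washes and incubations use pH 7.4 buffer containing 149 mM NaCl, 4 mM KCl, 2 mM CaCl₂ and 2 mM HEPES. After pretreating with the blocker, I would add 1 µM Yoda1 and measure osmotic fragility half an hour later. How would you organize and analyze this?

Your half-hour endpoint is suitable. A blocker can only be tested once the activator alone has had an effect, which becomes a concern in RPMI/Albumax. There, 1 µM Yoda1 needs approximately 6 hours to cause detectable dehydration. Your incubations take place in simple saline with 2 mM calcium, in which the response develops within 30 minutes, so the standard design applies.

1. Divide each donor's washed cells into four tubes at equal hematocrit: vehicle, Yoda1 alone, senicapoc alone and both drugs. Match the final solvent concentration throughout.
2. Carry out your pretreatment, giving solvent to the tubes without blocker. Leave the senicapoc in for the next step.
3. Add 1 µM Yoda1 or vehicle and hold at 37 °C for 30 minutes. Stagger the additions so that every tube gets equal exposure.
4. Pipette 10 µL portions into 250 µL of saline at a range of tonicities, covering no lysis through complete lysis.
5. Allow 5 minutes, pellet the surviving cells, and measure released hemoglobin in the supernatant at 415 nm.
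6. Fit each curve with a four-parameter sigmoid and record its midpoint tonicity, C50.
7. Within each donor, calculate C50(Yoda1) − C50(vehicle). This should be negative, because dehydrated cells can take up more water before bursting.
8. Calculate C50(both drugs) − C50(senicapoc alone), then compare the two differences in a paired analysis with donors as the replicates.

If the second difference is much closer to zero than the first, senicapoc has reduced the dehydration. The blocker-only tube tells you whether it changes fragility by itself.

Should Yoda1 alone fail to move the curve, examine the stock and the assay before drawing conclusions about the inhibitor, since your buffer and exposure time ought to give a clear response.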